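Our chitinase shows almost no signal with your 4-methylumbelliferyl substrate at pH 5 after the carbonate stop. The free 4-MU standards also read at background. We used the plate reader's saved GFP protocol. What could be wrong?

The GFP protocol is almost certainly the problem. It excites at around 485 nm, where 4-MU does not absorb, which explains why the standards are blank too. Set excitation to about 360 nm and emission to 450 nm, or use DAPI filters. Read from the top, without a lid, and set the gain on your highest standard. Your existing plate is worth rereading if it has been kept dark and hasn't dried out.

If the standards remain weak, check these in order:

1. Spot a stopped well onto pH paper. It should be at least pH 10 for full fluorescence, so add more or stronger carbonate if needed, treating the standards identically.
2. Make fresh 4-MU from a DMSO stock, diluted to 0.1 to 10 µM in stop solution. If the top standard glows blue under a 365 nm lamp but reads blank, check the reader's optics or try another instrument.

Once the standards read properly, you can judge the enzyme. If only the reactions stay low, try tenfold more enzyme and an unlabelled chitin oligomer, since some active chitinases cleave 4-MU substrates poorly.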